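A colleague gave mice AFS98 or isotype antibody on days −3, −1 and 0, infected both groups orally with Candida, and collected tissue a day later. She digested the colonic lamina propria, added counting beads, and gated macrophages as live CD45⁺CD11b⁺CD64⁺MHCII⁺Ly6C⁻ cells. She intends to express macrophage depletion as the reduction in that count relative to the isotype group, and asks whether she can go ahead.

Her analysis is sound. The readout would be misleading in the acutely infected tongue, where a four-day course of CSF1R blockade appears to remove Langerin⁺ dendritic cells and leave Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells at roughly control numbers. Because those tongue dendritic cells are rich in CD64, a gate borrowed from another organ can record their loss as a loss of macrophages.

Her cells, however, come from the colonic lamina propria. CD64 is well established there for distinguishing macrophages from conventional dendritic cells, and the macrophages are known to depend on CSF1R. She is using the marker in a tissue where it has been validated, and the oral route of infection does not change that. Her gate already excludes Ly6C⁺ monocytes, and her controls share the infection.

She should calculate cells per colon from the beads, then report percent depletion as 100 × (1 − mean treated count / mean isotype count), with a confidence interval. A reduction can be described as colonic macrophage depletion in the usual way.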